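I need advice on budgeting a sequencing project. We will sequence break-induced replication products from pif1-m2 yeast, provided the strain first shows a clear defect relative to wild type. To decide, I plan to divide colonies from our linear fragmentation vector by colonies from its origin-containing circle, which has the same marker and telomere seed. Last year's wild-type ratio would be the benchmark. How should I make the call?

Change the control before deciding. Seed-bearing circles can give few or no pif1-m2 colonies, leaving the ratio inflated or undefined, so you might cancel a worthwhile project. This is known from only one vector, so pilot yours alongside the replacement.

Transform aliquots of each preparation with 100 ng of linear vector or a same-marker CEN/ARS plasmid lacking telomeric sequence. Divide linear by control colonies, correcting for fractions plated. Remeasure wild type identically, since switching plasmids shifts the benchmark. Proceed if the mutant is consistently lower across at least three independent experiments.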